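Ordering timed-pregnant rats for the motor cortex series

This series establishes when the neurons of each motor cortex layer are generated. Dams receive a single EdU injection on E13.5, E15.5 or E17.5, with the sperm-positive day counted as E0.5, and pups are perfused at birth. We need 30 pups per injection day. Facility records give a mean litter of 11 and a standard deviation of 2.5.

1. Inject 25 mg/kg on all three days. The 50 mg/kg customary for BrdU can cost pups when used for EdU, even late in gestation, making facility records overpredict yield. At 10 to 25 mg/kg, litters are largely preserved and labeling is clear.

2. Troubleshoot dim sections with fresh click reagents and better permeabilization, because extra EdU puts embryos at risk.

3. Set expected litter size to m = 11 × r, with the retained fraction r near one. Pilot any higher dose, including lost litters as zeros, because the loss is hard to predict.

4. Use the smallest dam count n meeting n × m − 1.645 × 2.5 × √n ≥ 30, which gives about 95% assurance despite litter variation. This means four pregnant dams per injection day.

5. Split the order, since the dose limit rests on limited evidence. Check initial births against records, and verify that early injections mark deep layers and late ones mark upper layers. If pups are few but brightly labeled, go toward 10 mg/kg before buying replacements.

6. Reassess for mice, repeated dosing or longer survival, because these doses are not established there.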